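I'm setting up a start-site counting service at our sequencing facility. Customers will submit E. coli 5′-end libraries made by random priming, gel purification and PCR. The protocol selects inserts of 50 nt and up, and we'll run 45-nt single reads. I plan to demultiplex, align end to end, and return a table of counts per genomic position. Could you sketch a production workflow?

Build in recovery of short inserts. Despite the gel, expect roughly half the reads to reach the 3′ adapter. End-to-end alignment would discard them and shortchange loci that give mostly short inserts. That fraction comes from just one data set, so measure it for each submission.

1. Search a sample of raw reads for the customer's adapter and plot its starting position. If it is rare and almost everything aligns, use your original workflow.
2. If it is common, collect exact whole-read matches first. Remove one 3′ base from every unmatched read, match again, and keep looping.
3. Begin with a floor of 14–16 nt. Accept only lengths at which real reads map clearly more often than shuffled copies.
4. Record the 5′ coordinate, strand and matched length. A read with n hits adds 1/n to each.
5. Mark an insert as short only if adapter follows the match, since a miscalled base can also stop it. Leave the length unassigned when the remainder is too brief to identify.

Deliver both weighted and unique-only tables, each broken down by matched length.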